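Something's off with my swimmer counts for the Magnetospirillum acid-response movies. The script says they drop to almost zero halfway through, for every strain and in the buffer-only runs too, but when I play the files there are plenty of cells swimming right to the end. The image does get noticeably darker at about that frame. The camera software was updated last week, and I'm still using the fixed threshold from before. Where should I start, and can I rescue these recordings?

Start with the threshold: the darker frames almost certainly push cells past your fixed cutoff. Since you can still see them, the recordings should be recoverable.

1. Plot mean intensity per frame and inspect the detection mask either side of the drop to confirm.
2. On copies, divide each frame by its median intensity, subtract a median background, and choose a new threshold. If the darkening is a sudden step, calculate separate backgrounds before and after it.
3. Check against hand counts in both halves. Buffer-only counts should now stay roughly flat. If not, threshold each frame relative to its background noise.
4. Check timestamps, because an exposure change can alter frame rate and therefore speeds.

Before recording again, turn off auto-exposure and auto-gain, which the update may have enabled, and run a full-length buffer test.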